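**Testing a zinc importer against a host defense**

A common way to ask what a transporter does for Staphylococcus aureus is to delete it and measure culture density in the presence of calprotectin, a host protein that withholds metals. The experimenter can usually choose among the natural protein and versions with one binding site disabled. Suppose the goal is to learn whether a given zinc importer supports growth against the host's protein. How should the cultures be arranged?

Compare mutant and parent across graded doses of wild-type calprotectin, normalizing each to growth without protein. Include a mutant lacking both zinc importers to uncover backup roles.

A zinc-only variant may seem the more precise tool, but it can give a different answer. In strain Newman, loss of AdcA impairs growth with that variant, yet has no detectable effect with the natural protein, which binds zinc at two sites. Report every site variant as a metal environment of its own, and reserve claims about native calprotectin for wild-type data.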